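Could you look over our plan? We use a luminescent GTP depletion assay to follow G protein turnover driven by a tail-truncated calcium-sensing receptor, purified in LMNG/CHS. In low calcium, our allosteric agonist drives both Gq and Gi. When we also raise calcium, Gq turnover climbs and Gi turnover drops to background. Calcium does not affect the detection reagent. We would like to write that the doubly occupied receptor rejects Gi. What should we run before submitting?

That sentence could credit your ligands with something the detergent did. A solubilized receptor can lose one partner under one ligand condition and keep its other responses, even in LMNG/CHS. This applies whether you measure GTP consumption or binding. Your Gq signal and any further repeats come from the same micelles, so the deciding experiment is step 3.

1. Find a safe temperature. Hold aliquots at a range of temperatures for 30 minutes, measure the remaining radioligand binding, and work well below the point where half is lost.

2. Complete the panel. Test Gq and Gi with neither activator, calcium alone, the allosteric agonist alone and both, titrating to confirm saturation. Include receptor-free wells at each calcium level.

3. Run that whole panel in lipid, preferably from the same purification. You can start with 12% bicelles of DMPC:CHAPSO at 2.8:1, after checking that your detection reagent tolerates them. Compare each response with the unstimulated baseline in the same environment by Dunnett's test, because basal turnover may change too.

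4. Go to cells. Measure IP1 for Gq and suppression of forskolin-stimulated cAMP for Gi. Include the two activators together, since that is the condition your claim concerns. Test the full-length receptor beside your construct, as removing a tail can alter coupling.

5. Let the comparison decide the wording. If Gi turnover returns in bicelles, write that its loss depends on the receptor's surroundings. If it remains absent in bicelles and cells, you have support for ligand-directed selectivity. If you must submit now, describe the observation as made in LMNG/CHS, and state that it may reflect the lack of a bilayer and awaits testing in lipid.

There is little evidence on how often lipid restores such a response, so your interpretation may yet prove right.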